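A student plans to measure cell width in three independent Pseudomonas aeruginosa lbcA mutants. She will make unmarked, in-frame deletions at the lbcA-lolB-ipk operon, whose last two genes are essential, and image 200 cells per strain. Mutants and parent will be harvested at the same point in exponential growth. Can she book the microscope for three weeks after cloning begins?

Growth phase often confounds width measurements, but her matched harvests cover that.

The timetable, however, assumes that an excision removes just one activity. Shared parts often defeat this assumption: mutations that stop HIV integrase binding RNA also stop it binding a host protein, exaggerating the evidence for RNA's role. Here, the lost DNA may also support lolB and ipk expression. She could spend three weeks recovering only wild type, then wrongly declare lbcA essential.

In-frame deletion fails at this locus, whereas replacement with the gentamicin cassette aacC1 succeeds, provided it points along the operon. Its promoter probably drives the essential genes, although that is untested. She should start with this design, including the promoter, omitting any terminator and preserving lolB's translation start signals. She should counterselect with gentamicin present, keep the cassette, and book once three independent isolates lack both vector and lbcA.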